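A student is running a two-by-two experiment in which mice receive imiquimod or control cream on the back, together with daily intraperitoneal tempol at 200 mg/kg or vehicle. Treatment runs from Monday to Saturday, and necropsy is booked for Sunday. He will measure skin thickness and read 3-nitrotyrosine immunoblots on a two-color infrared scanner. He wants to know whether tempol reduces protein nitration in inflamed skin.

**Question 1. Will Sunday's samples answer his question?**

As scheduled, they could miss essentially the whole effect. Tempol is short-acting, and nitration falls within half an hour of a dose but is back at diseased levels a day later. This happens even while daily treatment reduces inflammation. Rapid replacement of nitrated proteins is a plausible but untested explanation. A sensitive scanner cannot recover a difference that has disappeared from the tissue.

**Question 2. How should he collect and process the skin?**

1. Measure thickness on Sunday, then give an extra injection 30 minutes before euthanasia. If acute dosing could disturb other readouts, collect a separate cohort 30 minutes after Saturday's dose instead.
2. Inject vehicle groups on the same schedule, and match the time since the last cream application.
3. Stagger injections so that each mouse waits equally long, then excise and snap-freeze its skin immediately.
4. To examine persistence, collect additional tempol and vehicle groups 24 hours after their last injection.
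5. Homogenize in 2% SDS buffer with protease inhibitors, and load about 50 µg of protein per lane.
6. Detect 3-nitrotyrosine and GAPDH in separate channels. Because many proteins are nitrated, divide the entire lane's signal by GAPDH.

**Question 3. What can he conclude from the comparisons?**

He must first see more signal with imiquimod than with control cream among vehicle-injected mice. He can then compare tempol with vehicle in inflamed skin at each interval. A decrease only at 30 minutes means transient suppression and should be reported with its timing. It is consistent with less peroxynitrite but does not identify the nitrating agent. He should not assume that carbonyls or 4-hydroxynonenal adducts would show the same response. Support for the timing is thin, so locating the peak or end of suppression would require more collection times.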